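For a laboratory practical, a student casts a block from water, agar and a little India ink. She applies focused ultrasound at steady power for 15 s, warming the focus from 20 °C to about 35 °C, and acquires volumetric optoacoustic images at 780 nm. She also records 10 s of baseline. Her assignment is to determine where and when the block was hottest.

**1. When would the greatest signal gain be a poor guide?**

It can mislead during brain ablation near this wavelength. Coagulated tissue scatters more, probably reducing the light reaching the focus, so the central signal can drop while power is still applied. One then seeks interrupted heating curves in concentric shells. That behavior has not appeared consistently across laboratories, so verify it histologically in your own tissue.

**2. Does that concern apply to this block?**

It does not. Agar and ink do not coagulate over this temperature range, and the gel stays far below its melting point. Absorption and light delivery remain practically unchanged. The signal therefore follows the Grüneisen parameter, which increases as a watery gel warms.

**3. How should she complete the assignment?**

She should use the ordinary amplitude map. For each voxel, she subtracts the baseline median from the signal and divides by that median. The region of greatest gain is the hottest, and its peak should come at switch-off. A distant, unheated region provides a check on laser drift.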